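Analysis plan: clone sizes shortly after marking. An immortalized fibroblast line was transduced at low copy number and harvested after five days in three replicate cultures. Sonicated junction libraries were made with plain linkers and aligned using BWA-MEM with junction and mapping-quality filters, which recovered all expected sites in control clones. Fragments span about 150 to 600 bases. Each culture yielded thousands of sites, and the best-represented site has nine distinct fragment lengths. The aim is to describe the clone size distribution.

Abundance will be estimated from shear lengths in the standard way. That measure understates clones when they contribute so many molecules that lengths frequently coincide, as happens once a clone dominates a culture. Here the maximum is nine lengths among several hundred possibilities. Coincidences will be rare, so saturation is not a concern and the libraries need no molecular tags.

The existing alignments will be retained. Ambiguous hits will be reported separately, and junction positions within seven bases will be merged after confirming that site counts are stable at that window.

For each site, pairs with the same shear position will be collapsed to one fragment, removing PCR duplicates. The usual maximum-likelihood correction will be applied and should change little. Relative abundance will be the site's estimated fragment count divided by the sum over all sites in that culture.

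For each replicate, we will report the number of sites, the distribution of abundances and the proportion of sites seen only once. Small differences between individual sites will not be interpreted, because such low counts carry substantial sampling noise.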